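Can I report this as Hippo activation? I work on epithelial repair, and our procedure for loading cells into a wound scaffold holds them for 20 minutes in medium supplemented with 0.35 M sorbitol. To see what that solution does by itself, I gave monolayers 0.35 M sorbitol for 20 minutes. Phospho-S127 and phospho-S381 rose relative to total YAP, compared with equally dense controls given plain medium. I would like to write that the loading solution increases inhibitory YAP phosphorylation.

Your test has the same solute, concentration and duration as the exposure you care about, so your reading is sound.

Trouble arises when a customary stress dose stands in for a gentler disturbance. Mouse colon recovering from dextran sulfate sodium, for instance, experiences the equivalent of about 0.1 M sorbitol. A 20-minute treatment at that level reduces YAP phosphorylation and increases target expression, requiring OXSR1 but seemingly not NLK. At 0.2 M or more, phosphorylation goes up instead. Your real exposure is 0.35 M, well within the range where LATS activation is expected, and lowering it would make the model less faithful.

Keep the dose, quantify the ratios across independent repeats, and write your sentence with the concentration and time included. Avoid claiming nuclear exclusion from the blot alone, because NLK can briefly drive YAP inward under strong stress. Reports on the reversal are mixed, so if you ever dilute the loading solution, check the direction again with a dose series.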